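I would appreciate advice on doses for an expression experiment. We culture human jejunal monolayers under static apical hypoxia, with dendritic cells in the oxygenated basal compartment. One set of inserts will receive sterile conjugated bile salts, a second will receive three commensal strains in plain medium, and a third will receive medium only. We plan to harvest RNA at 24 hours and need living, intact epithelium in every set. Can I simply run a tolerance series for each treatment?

Yes, separate tolerance series suit this design. They become misleading when bile and live commensals will share a hypoxic chamber, because two individually damaging additions can then leave the epithelium healthy. None of your inserts receives both. Each treatment therefore has to be tolerated by itself.

1. Keep the dendritic cells, medium and oxygen conditions as they will be on harvest day. Bile that is harmless in air can be lethal under apical hypoxia, so do not borrow a dose from aerobic work.
2. For the bile series, try 0, 1, 2 and 4 mM in replicate, with phosphatidylcholine at a quarter of the bile salt concentration.
3. For the bacterial series, try your intended inoculum and two successive tenfold dilutions. Quantify each strain at the end by viability qPCR. Commensals can multiply a few hundredfold in a day of static culture, so a smaller inoculum may only delay damage.
4. Assess both series with a live/dead stain and Lucifer Yellow. Calculate permeability as (basal volume × basal concentration) / (membrane area × assay time × apical concentration). Normal morphology does not establish survival.
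5. Set acceptance limits from the scatter among your hypoxic medium-only inserts, and exclude any condition outside them. Save basal medium for cytokines to help interpret the expression data.
6. Select the passing bile concentration closest to the fasted level of roughly 4 mM, and the passing inoculum closest to the one you intended. If either treatment has no passing level, shorten the exposure for all three sets and test again.
7. Confirm those settings in each donor before collecting RNA.

If the bile inserts die at 4 mM, take that result at face value and use a lower dose that passed. Those inserts are exactly the condition you would be sequencing. Just report that the exposure was below the physiological level.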